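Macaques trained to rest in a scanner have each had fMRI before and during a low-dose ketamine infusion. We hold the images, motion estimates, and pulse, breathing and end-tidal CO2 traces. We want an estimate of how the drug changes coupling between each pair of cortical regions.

Ketamine acts on circulation, so the noise changes along with the treatment. Write each region's signal as y = s + p + a: neural activity, noise predictable from recordings, and remaining spatially structured artefact. Assuming independent terms and equal variances in both regions, removing p leaves

r = (Cov_s + Cov_a) / (Var_s + Var_a).

Extra shared artefact can therefore raise r while Cov_s falls, however good the recordings. Removing a can turn mostly increases into mostly decreases.

Because a has spatial structure, estimate it by running spatial independent component analysis (ICA) on each run and identifying noise components. ICA misses global noise, so regress their time courses jointly with physiological regressors and 24 motion terms. Compare with physiology-only, tissue-only and ICA-only models, all retaining motion, testing atanh(r_drug) − atanh(r_baseline) with false discovery rate correction.

Any added regressor also removes some s by chance. Hence randomise the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its original, and add these to the tissue model. If this reproduces the ICA result, suspect nonspecific signal loss.

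Finally, noise components may themselves contain s. Favouring ICA is thus a judgement, so report every pipeline.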